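A cereal analyst would naturally assume that two amylase lots with equal labelled activity are interchangeable. Yet they can leave very different amounts of starch undigested in the same wholemeal, while kit controls barely move. Possibly something in flour hinders certain lots.

A tumour biologist may put similar trust in plasmid DNA that passes an endotoxin test. Even empty plasmid can slow mouse tumours until it is extracted with detergent, probably because of an undetected contaminant. Neither specification covers the property that changes the result.

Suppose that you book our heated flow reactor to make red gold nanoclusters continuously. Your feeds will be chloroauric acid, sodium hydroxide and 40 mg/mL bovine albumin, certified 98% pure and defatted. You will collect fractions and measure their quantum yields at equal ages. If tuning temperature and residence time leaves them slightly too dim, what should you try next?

All those runs would share one material accepted on its certificate, and no instrument setting reveals what a certificate leaves out. Protein purity, like amylase units or an endotoxin reading, describes only one property. Defatting, like detergent extraction, changes another. You could spend further bookings on a shortfall that comes from the feed. Here, though, the extracted material is known and useful, so we suggest restoring it.

In microwave synthesis, bound fatty acids modestly increase quantum yield, and six palmitic acids per defatted albumin add roughly a quarter, even after the clusters form. Flow heating needs its own check. Divide a freshly collected fraction and add 0, 1, 2 and 6 equivalents, with equal ethanol throughout. The top dose is 62 µL of 15 mg/mL stock per 40 mg of albumin. For an unsupplemented feed, order ≥98% albumin that has not been defatted.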